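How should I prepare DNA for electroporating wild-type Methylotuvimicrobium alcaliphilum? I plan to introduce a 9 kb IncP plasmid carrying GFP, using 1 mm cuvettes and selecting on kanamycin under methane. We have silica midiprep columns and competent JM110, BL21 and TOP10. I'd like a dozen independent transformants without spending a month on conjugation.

Best answer: Your plasmid will be copied in one species and then asked to survive in another, so think about what it picks up on the way. A producing cell adds its own methyl marks to DNA, and a recipient's nucleases can treat identical sequences differently according to those marks. Some attack marked DNA, while others attack unmarked sites.

Your three strains would therefore give three different products. TOP10 adds both Dam and Dcm methylation, BL21 adds Dam but not Dcm, and JM110 adds neither. JM110 is tempting because unmethylated DNA works better in many bacteria, but with your organism it could leave you with empty plates and a needless return to conjugation.

For M. alcaliphilum, grow the plasmid in TOP10. DNA from Dam⁺ Dcm⁺ E. coli gives transformants, whereas DNA lacking Dcm methylation, or both marks, fails. The marks probably shield sites from cutting, although that is unproven and the evidence is narrow. Skip BL21 on the strength of its genotype. Pulse a known replicating vector, also from TOP10, beside your construct, include a no-DNA control, and confirm colonies by PCR. If IncP vectors still establish poorly, consider a recipient cured of its native plasmid, which may compete with them even when they arrive by conjugation.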